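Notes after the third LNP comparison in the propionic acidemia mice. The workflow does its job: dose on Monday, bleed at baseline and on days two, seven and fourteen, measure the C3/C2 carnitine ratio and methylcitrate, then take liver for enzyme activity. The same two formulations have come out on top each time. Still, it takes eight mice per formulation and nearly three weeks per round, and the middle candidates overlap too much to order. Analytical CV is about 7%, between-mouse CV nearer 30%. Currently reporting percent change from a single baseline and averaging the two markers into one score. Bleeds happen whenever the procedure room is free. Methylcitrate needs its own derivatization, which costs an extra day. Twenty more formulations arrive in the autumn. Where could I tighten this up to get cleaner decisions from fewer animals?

My best gain is in controlling biological variation and using the screen only to pick winners. Against 30% between mice, eliminating the 7% analytical CV would barely help, and the middle candidates don't need ordering.

- I'll book a fixed two-hour bleeding window, since feeding affects propionate load, and avoid fasting, which risks decompensation.
- I'll take two small baseline samples a few days apart, within blood volume limits, then randomize by baseline and sex, spreading formulations across cages.
- I'll analyze log values with mean baseline as a covariate, because percent change carries the noise of one baseline into every result.
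- I'll make C3/C2 across days two and seven the primary readout. Methylcitrate samples can be frozen and run together for finalists, saving the extra day and providing a separate check.
- I'll reserve day fourteen and liver activity for confirmation, while still banking liver from the screen.

For autumn, I'll first check size, polydispersity and encapsulation, remaking anything above roughly 0.2 PDI or below 80% encapsulation. Then I'll screen three mice per formulation, with vehicle and one current leader in every round. The dose should give about half the leader's maximal response, so that better candidates have room to show it. The best four or five go forward to six fresh mice each. That makes at most 90 mice plus controls, compared with 160.

Before committing, I can test this without any animals by repeatedly drawing three mice per group from my existing rounds and applying the new analysis. If the two known winners make the cut about 90% of the time, the design is good enough. Otherwise I'll use four or five mice, or restore methylcitrate or day fourteen if either changes the calls. Should the finalists still tie, I'll choose on tolerability, durability and ease of manufacture.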